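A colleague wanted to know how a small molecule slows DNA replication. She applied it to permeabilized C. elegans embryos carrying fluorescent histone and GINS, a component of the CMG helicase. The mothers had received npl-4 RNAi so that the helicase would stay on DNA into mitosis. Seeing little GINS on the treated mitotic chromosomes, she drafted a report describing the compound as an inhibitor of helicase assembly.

That report could assign the compound to the wrong step, because blocking helicase activation can also leave little mitotic CMG. She should omit npl-4 RNAi, apply the compound before meiosis II ends, and film the female pronucleus from then on. Either defect prolongs chromosome condensation, since DNA unwinding drives rapid decondensation. If those chromosomes lack GINS despite normal licensing and nuclear GINS, assembly has failed. If GINS persists on them, she should suspect failed activation and confirm that CDC-45 is there too.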